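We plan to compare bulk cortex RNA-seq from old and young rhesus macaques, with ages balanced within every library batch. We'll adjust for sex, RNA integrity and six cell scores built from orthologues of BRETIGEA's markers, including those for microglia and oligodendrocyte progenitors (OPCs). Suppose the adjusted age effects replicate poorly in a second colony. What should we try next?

Most people would suspect confounding by batch, but your balanced design guards against that.

I'd turn to the covariates assembled from someone else's gene lists. An estimator never objects when its ingredients are unrelated, so a score with the same label can capture different variation in two datasets.

In aged human cortex, BRETIGEA's OPC markers correlate at only about 0.1, compared with 0.4–0.8 for the other types, and yield unstable estimates. The cause is unknown, so in macaques this is only a suspicion. If it holds, you might blame colony biology for inconsistent adjustment, though the size and direction of any error are unknown.

Test all six lists in each colony. Find the median pairwise correlation of the top 100 markers, reading 0.1 as doubtful and 0.4 as probably usable. Then re-estimate composition 100 times with 50 random markers from the top 500, or 25 from 250 for OPCs, and correlate the runs. Refit without types that fail both tests. If macaques resemble humans, that should leave the five other than OPCs.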